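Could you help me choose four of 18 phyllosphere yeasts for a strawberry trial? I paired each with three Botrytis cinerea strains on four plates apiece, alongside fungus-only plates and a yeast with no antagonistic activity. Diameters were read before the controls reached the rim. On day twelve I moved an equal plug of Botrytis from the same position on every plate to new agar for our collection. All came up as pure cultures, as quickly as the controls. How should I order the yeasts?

Order them by growth inhibition across the three strains.

Diameters can mislead when some antagonists kill mycelium that has already spread, because a large dead colony then scores worse than a small living one. Detecting that takes a transfer to fresh medium, which your collection cultures have already provided. Every plug grew normally, so there is no sign of killing to change the order.

1. For each yeast and strain, calculate 100 × (C − T)/C, where C is the mean diameter of Botrytis alone and T is its diameter beside the yeast.
2. Confirm that the four replicates agree, and average them.
3. Compare each mean with that of the inactive yeast on the same strain, since any neighbor can cost the fungus some growth.
4. Take the four yeasts that exceed this baseline most strongly and consistently across strains.

Confirm their identity and safety, then proceed to the strawberries. You need no further survival assay. Describe the effect as reversible suppression, and let the trial establish whether it protects fruit.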